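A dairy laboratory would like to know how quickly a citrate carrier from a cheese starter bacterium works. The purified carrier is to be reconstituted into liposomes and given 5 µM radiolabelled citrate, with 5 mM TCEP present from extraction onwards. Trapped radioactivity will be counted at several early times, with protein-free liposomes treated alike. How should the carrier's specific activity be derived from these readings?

Simply dividing the slope by protein mass would credit any effect of the buffer to the carrier. Write the measured slope as s = b + mvf, where b is the protein-free slope, m is protein mass, v is specific activity without TCEP and f is the factor by which TCEP changes it. Then (s − b)/m gives vf, and no amount of replication separates the two.

For succinate uptake by the cysteine-free bacterial transporter VcINDY in liposomes, f falls to about zero at 5 mM TCEP. The citrate carrier also recognises a carboxylate substrate, but its own f has to be measured.

If no reductant is needed, omit TCEP and obtain v directly. Otherwise, measure the final buffer pH, then prepare samples with and without neutralised TCEP from extraction onwards. Hold pH, sodium and potassium equal so that their effects cancel. Calculate (s − b)/m for each, and divide the TCEP value by the other to obtain f.

If both samples are active and f is one within error, keep that neutralised dose and report the rate. If f is lower, retest with less TCEP or β-mercaptoethanol, or report the TCEP-free rate.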